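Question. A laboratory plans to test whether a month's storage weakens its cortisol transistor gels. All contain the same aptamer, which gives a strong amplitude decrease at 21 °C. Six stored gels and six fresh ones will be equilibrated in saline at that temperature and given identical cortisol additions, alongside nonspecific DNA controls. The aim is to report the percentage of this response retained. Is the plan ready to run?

Model answer. The design compares groups under a single condition, which can be unfair when they have different working ranges. Aptamer transistors invite that concern because their signal can fade or flip with temperature although binding persists, probably through altered refolding. Different aptamers may thus be misranked.

This aptamer might well reverse when warmed, but that cannot change the requested percentage. It is being compared with itself at a temperature where it responds, and any loss of that response during storage is exactly what the laboratory wants to measure.

The plan is ready. Let each blank stabilize at 21 °C, allow 15 minutes per addition, and subtract the blank from each amplitude. Divide the stored gels' mean signed response by the fresh gels' mean, and report the percentage with its uncertainty.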